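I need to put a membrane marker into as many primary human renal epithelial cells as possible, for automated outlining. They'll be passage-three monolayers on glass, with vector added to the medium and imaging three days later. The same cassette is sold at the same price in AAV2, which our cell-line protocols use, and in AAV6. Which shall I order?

Familiarity is my only reason to prefer the first, and it was gained on other cells. Carriers with identical cargo can rank quite differently when the target changes, so habit tells me little about coverage.

Here it could mislead me badly. AAV2 labels roughly a tenth of organoid-derived human renal epithelial cells, against over nine-tenths for AAV6, though primary cells may differ. The mechanism is unsettled, so this is something I have to know and couldn't have deduced. With AAV2 I'd risk losing most of my outlines and blaming slow expression.

I'll order AAV6, plus a small AAV2 aliquot to confirm the ranking, since the evidence is narrow. After counting a spare well, I'll give each at 100,000 vector genomes per cell and measure the positive fraction at 72 hours against untreated cells. Then I'll lower the AAV6 dose as far as coverage allows, checking viability as I go.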